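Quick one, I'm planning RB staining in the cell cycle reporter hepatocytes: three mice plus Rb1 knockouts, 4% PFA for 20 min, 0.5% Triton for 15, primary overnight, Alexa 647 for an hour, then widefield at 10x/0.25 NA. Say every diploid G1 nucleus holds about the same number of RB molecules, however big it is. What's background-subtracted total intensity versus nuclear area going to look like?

I'm wondering first whether any step would lose more signal from big nuclei. Triton can extract loosely bound RB, but here it follows 20 minutes of PFA, which should hold most of it in place. Fixation could mask epitopes, though probably by a similar fraction across sizes. For a noticeable downward slope, I'd need antibody access or light collection to worsen substantially with size. Overnight incubation after permeabilisation should reach throughout a nucleus, and 10x/0.25 NA gives a depth of field of roughly 10 µm, comparable to the whole nucleus, so that seems unlikely.

I also consider what adds signal. Hepatocyte autofluorescence and nonspecific antibody binding grow with area and could tilt the plot upward. Far-red detection keeps autofluorescence low, and the knockouts let me subtract the remaining background at matched nuclear area.

Finally, a G1 reporter doesn't distinguish diploid from tetraploid nuclei, which are common in mouse liver, so I'd gate on DNA content to exclude a larger, probably brighter population.

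For diploid G1 nuclei, I expect a roughly horizontal band of total intensity against area, with scatter, above knockouts near zero. Mean intensity per pixel should fall roughly as one over area, reflecting real dilution of a fixed amount of RB.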